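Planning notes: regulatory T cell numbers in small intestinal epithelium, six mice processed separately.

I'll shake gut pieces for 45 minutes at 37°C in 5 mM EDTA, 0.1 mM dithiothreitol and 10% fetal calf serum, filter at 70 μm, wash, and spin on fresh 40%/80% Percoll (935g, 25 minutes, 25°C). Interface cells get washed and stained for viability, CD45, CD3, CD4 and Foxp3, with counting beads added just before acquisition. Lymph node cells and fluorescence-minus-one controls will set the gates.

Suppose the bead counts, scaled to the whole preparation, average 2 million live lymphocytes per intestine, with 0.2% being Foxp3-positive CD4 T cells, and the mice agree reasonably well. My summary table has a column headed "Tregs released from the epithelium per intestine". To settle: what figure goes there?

Let's start with the arithmetic: 0.2% of 2 million is 4,000. Now we mark where the beads enter. They go in just before acquisition, so they tell us how many cells were in the final tube. Our column heading refers to cells in the EDTA suspension, several steps earlier.

How much could we lose in between? Lymphocytes caught in mucus or epithelial clumps stay on the filter or float above the 40% Percoll. Others are missed when we collect the interface, and more go with each wash, especially after fixation and permeabilization for Foxp3. For the heading to hold, we would need nearly complete recovery. As a rough illustration, if filtration and the gradient retain 40 to 70%, and five washes each retain 85 to 90%, we finish with about 20 to 40%. Our 4,000 would then represent 10,000 to 20,000 released cells. Those recoveries are guesses, but ordinary losses readily give a severalfold gap.

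Does agreement between mice help? All six go through the same steps, so they can lose similar fractions and agree nicely. The gating controls cannot reveal missing cells either. The 0.2% is safer, provided Tregs are lost at about the same rate as other lymphocytes.

So we have no measured figure for the column as headed. We should rename it "Tregs recovered from the epithelial fraction per intestine" and enter about 4,000, noting that the number released is probably severalfold higher. If we need that number, we take a measured aliquot of the well-dispersed EDTA suspension before filtering and count live CD45-positive lymphocytes with beads, using a no-wash stain. Multiplying that total by the Treg frequency estimates release, and staining an unfractionated portion for Foxp3 checks whether the gradient shifted the frequency.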